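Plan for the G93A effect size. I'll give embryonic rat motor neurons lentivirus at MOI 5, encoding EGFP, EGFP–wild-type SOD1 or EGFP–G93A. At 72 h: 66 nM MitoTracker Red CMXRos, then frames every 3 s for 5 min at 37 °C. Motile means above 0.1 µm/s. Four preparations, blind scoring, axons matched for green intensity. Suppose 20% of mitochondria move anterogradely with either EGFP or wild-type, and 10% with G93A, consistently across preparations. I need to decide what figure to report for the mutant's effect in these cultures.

Your number starts with the virus, so I first wondered whether lentiviral delivery could alter transport or give a different effect from plasmid transfection. All three groups receive the same MOI, you match green intensity, and wild-type SOD1 behaves like EGFP alone. A general viral effect is therefore shared, and it would take a strong interaction specific to G93A to manufacture a halving. Another method might give another expression level and effect size, but that doesn't bias your result in these cultures.

Next, the dye has to reach the mitochondria. CMXRos uptake depends on membrane potential, so badly depolarised ones could drop out of your count. To turn 20% into 10%, you would have to miss over half the anterograde movers selectively. Partial depolarisation usually leaves mitochondria dimmer but countable, and the dimmest are more likely to be stationary or retrograde, so losing them would slightly understate the deficit.

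Finally, tracks become categories. A mitochondrion leaving the anterograde class may have stopped, reversed or slowed below 0.1 µm/s. Your cutoff corresponds to 0.3 µm per frame and sits below typical running speeds, so it should capture real transport. These possibilities affect the mechanism and your wording, but the anterograde count stands.

I'd report that G93A reduced the anterogradely moving fraction by 50% relative to wild-type SOD1, from 20% to 10%, or 10 percentage points, at 72 hours after lentiviral transduction. Give the confidence interval across your four preparations and note that wild-type matched EGFP alone.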